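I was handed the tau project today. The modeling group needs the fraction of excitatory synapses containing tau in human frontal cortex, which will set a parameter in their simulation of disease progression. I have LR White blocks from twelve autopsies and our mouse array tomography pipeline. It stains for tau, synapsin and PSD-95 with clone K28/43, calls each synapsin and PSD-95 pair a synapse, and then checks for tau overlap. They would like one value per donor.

My denominator depends entirely on the PSD-95 stain, and our mouse experience cannot vouch for it. K28/43 works in embedded mouse and surgical cortex, but in autopsy cortex it leaves sparse, essentially nonspecific dots. I would be measuring tau at chance pairings, and taking a fraction would not cancel that error.

Other clones from that immunization still find the protein, so I will order K28/77, with K28/74 and K28/37 as alternatives, and leave the processing alone. I will titrate them on serial 70 nm sections from several of these donors, together with synapsin and an independent PSD-95 antibody. After masking lipofuscin, I want puncta that persist through two sections, adjoin synapsin and stay out of nuclei.

Using the reference antibody to define synapses, I will compare synapses detected per volume and synapses detected over total candidate puncta. The best clone goes on all twelve cases, and a second checks any apparent loss.

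Support for these choices is thin and qualitative. I have no correction factor to offer, and I will tell the modelers that detection may remain incomplete.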